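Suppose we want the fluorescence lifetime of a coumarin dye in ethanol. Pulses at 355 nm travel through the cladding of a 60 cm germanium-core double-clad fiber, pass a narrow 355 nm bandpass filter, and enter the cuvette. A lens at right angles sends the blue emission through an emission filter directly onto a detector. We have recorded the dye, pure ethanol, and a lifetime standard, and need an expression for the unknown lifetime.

Each photon's recorded time is the sum of an instrumental delay and the time its molecule stayed excited. Means add, so the baseline-subtracted signal I(t) has centroid

C = ΣtI(t)/ΣI(t) = t₀ + τ,

where t₀ is the mean instrumental delay and τ is the intensity-weighted lifetime.

If a fraction f of the light arrives earlier by Δt, this becomes approximately

C = t₀ + τ − fΔt.

Such a term arises when one germanium-core fiber both delivers ultraviolet and returns emission. Its launch end fluoresces one round trip ahead of the sample, and a whole-record centroid reads low. About 1.6 m of fiber can then provide room to exclude the burst by timing.

Here, however, the detector views the cuvette through a lens. Nothing returns to it through the fiber, and the bandpass filter removes forward-traveling fiber fluorescence. Thus f is effectively zero, and the ordinary whole-pulse calculation holds with the existing 60 cm.

For the standard, C_ref = t₀ + τ_ref. Eliminating t₀ gives

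τ = C − C_ref + τ_ref.

Use the ethanol trace for the baseline, and sum over the full rise and five to seven lifetimes.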